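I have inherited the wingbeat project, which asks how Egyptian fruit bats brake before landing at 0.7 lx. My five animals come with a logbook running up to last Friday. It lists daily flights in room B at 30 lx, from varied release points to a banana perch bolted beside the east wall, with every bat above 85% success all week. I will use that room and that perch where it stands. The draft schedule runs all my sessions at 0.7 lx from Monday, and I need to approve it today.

Is there any reason not to start at the recording level? There would be if these animals still had to discover where the food is. Naive Egyptian fruit bats may fail to learn a perch's position in near darkness, probably because they pick up the layout by sight. Newcomers would need lit training first.

But the logbook shows that my five already know this perch, in this position, and reached it reliably in good light only days ago. They have no new location to learn, and another lit phase would just repeat what they have done. I will approve the schedule as written.

On Monday I will check that the meter reads 0.7 lx, vary the release points, and allow three minutes of rest after landings. A bat's flights will enter the braking analysis once it scores 80% on two consecutive days at that level. Some extra circling is likely, so I will accept landings after repeated approaches and note the direct ones separately. The perch stays bolted where it is.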